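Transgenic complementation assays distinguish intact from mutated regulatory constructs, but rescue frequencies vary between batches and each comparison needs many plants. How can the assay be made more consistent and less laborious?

The biggest gain usually comes from running intact and empty-vector controls in every batch and scoring a quantitative trait instead of rescued versus not rescued. Each plant then tells you more, and batch effects can be estimated.

1. Put a fluorescent seed or root marker on the T-DNA, so you can pick transformants by eye without selection stress or routine genotyping.

2. Keep the backbone, insert orientation, terminator and Agrobacterium strain identical. Avoid a 35S-driven marker near your test promoter, because its enhancer can mask mutations.

3. Score independent primary transformants if the phenotype allows, starting with 15 to 20 per construct. Independent insertions average out position effects, which extra siblings cannot do.

4. Transform and grow the constructs side by side, randomise tray positions, and score coded images at a fixed developmental stage.

5. Spread each comparison over about three batches and include batch in the analysis. Decide beforehand how much rescue the intact control must show for a batch to count.

If variation remains large, check copy number by qPCR or digital PCR and keep single-copy events. Don't select lines by expression of the test gene, since that is what the mutation should change. If the intact construct rescues poorly and relies on a trimmed distal enhancer, test a version with several kilobases of native flank, which at some loci raises rescue and so reduces the plants needed.

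For a long construct series, prescreen with a transient dual-luciferase assay. For a few subtle mutations, editing the native locus or using an existing landing-pad line removes position effects altogether.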